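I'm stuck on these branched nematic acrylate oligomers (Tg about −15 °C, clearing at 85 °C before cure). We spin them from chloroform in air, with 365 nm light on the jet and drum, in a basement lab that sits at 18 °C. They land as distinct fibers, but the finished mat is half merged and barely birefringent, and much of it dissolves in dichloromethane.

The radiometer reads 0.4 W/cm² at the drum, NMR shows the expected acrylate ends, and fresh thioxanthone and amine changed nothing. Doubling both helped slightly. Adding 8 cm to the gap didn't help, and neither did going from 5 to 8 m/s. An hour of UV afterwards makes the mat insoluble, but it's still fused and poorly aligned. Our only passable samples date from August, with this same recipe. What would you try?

I'd warm the drum surface to about 50 °C with an infrared lamp, and the chamber to about 26 °C. The soluble fraction shows that the fibers aren't gelling soon enough, so they flow together and lose alignment, and later UV just fixes that damage in place. August points to temperature: at 18 °C, with further cooling from evaporating chloroform, your viscous oligomers may react too slowly, yet they are far enough above Tg to creep.

Warming also speeds flow, but faster curing can outweigh that and improve both fiber shape and alignment, probably through more mobile reactive ends and weaker oxygen inhibition. The best temperature is uncertain, so compare an unheated run with 40 and 50 °C, well below clearing. Wash the mats in dichloromethane, then check both SEM and birefringence, since either can fail alone. Measure the drum surface with both lamps on, keep the extraction running, and keep the needle cool and shaded.

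Oxygen inhibition is the next suspect, and may well be contributing. Air penetrates such thin fibers almost instantly, and the slight gain from doubling the initiator and amine fits that too. If warming isn't enough, use a nitrogen blanket around the drum, ideally below 1% oxygen, vented to the extraction, particularly in a basement. Humidity also changes with the season, so log it, but pursue it only if heat and nitrogen both fail.

To separate these quickly, collect four sparse samples on glass with the UV off. Immediately give each the same exposure of a second or two, at 18 or 50 °C, in air or nitrogen. Rinse with dichloromethane and see which fibers survive. Watch a fifth, uncured sample between crossed polarizers. If its birefringence fades, that tells you how quickly you must cure, and if there is none to begin with, either it has already relaxed or you'll need drawing as well.

If curing remains slow, try 2 to 3 wt% TPO or BAPO, which cleave directly and don't need to meet an amine in a viscous medium, though they work best under nitrogen. If you must stay in air, add a few percent of a multifunctional thiol just before spinning and omit the amine, which can gel that mixture in the syringe. If the fibers stay separate but are still poorly aligned, you can recover alignment by stretching a lightly cured mat about 50% and finishing the cure under tension.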